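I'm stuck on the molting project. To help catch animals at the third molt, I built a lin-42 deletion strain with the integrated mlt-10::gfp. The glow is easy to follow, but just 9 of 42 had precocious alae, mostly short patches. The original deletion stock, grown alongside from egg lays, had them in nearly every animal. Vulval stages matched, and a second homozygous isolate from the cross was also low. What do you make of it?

The reporter is the likeliest cause. Integrated mlt-10::gfp can strongly suppress precocious alae in lin-42 nulls. Its many promoter copies may soak up a factor needed for early alae, though the mechanism is uncertain. Matched stages and parallel growth argue against timing or conditions, and two low isolates fit, since you selected the integrant in both. Less likely, the insertion site or a linked mutation is responsible, or the original stock carries an enhancer that you crossed away.

- First, confirm the deletion in both isolates by PCR, including an internal primer pair to exclude a wild-type copy.
- Cross the new strain to N2 and recover several deletion homozygotes with and without the reporter. If only reporter lines are low, the integrant or its neighborhood is responsible. If both classes are low or vary between lines, suspect a background modifier, and outcross the original stock to see whether its penetrance falls.
- Score about 40 per line by DIC just after the third molt, blind and before checking GFP, recording absent, partial and complete alae separately.

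Meanwhile, take your alae numbers from the original stock by picking L3s that have stopped pumping and scoring them after ecdysis. If suppression follows the reporter, try a single-copy molting reporter, since another multicopy integrant may do the same thing. Should you need a seam marker, try elt-5::his-24::mCherry, because scm::gfp also suppresses these alae. Check any replacement side by side with the unmarked deletion.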